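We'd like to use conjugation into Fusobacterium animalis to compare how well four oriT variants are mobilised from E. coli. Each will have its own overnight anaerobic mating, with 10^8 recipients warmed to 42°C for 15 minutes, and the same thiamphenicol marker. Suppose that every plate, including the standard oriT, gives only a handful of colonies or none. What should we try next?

Failure across the board would point to what the matings share: a small input and a stimulus adopted from other bacteria. There is no universal stress for improving conjugation, and an unhelpful one leaves a rare event too rare to count reliably.

Your warming probably contributes little, as that regimen has no significant effect in F. animalis on present evidence. At the untreated 10^-8 to 10^-7, one to ten colonies is normal for your input. Chance would dominate the ranking, and a working variant could score zero and be declared inactive.

Switch to ethanol. Suspend the recipient in 12% (vol/vol) for 15 minutes, wash it, and divide it among the four donors so that all meet identically treated cells. Expect about a fourfold rise, bearing in mind that this is known from one strain and remains unexplained. Verify it with treated and untreated portions of several cultures, using the standard oriT and counting both survivors and total transconjugants.

That would still give only 4 to 40 colonies, so also increase each mating to about 3 × 10^9 recipients, aiming for at least a hundred colonies from the standard.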